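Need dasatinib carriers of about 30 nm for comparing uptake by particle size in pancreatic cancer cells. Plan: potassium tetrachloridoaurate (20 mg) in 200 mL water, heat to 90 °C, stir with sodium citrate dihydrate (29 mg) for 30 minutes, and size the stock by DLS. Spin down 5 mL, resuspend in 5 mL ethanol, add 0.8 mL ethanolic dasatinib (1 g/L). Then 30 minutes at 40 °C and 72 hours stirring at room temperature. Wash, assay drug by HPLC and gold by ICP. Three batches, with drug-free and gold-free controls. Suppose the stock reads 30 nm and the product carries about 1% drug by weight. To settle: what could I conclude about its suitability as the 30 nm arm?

If I imagine this comparison giving the wrong answer despite good controls, I look first at when size was measured. The 30 nm reading belongs to the aqueous stock, before pelleting, ethanol, drug and three days of stirring. HPLC and ICP would give the same composition for single particles or large clumps.

How likely is clumping? These particles have no polymer coat and stay apart only through the charge of adsorbed citrate. Pelleting pushes them together, ethanol weakens that charge stabilisation, and dasatinib offers several nitrogen sites that can displace citrate or bridge surfaces. I calculate about 0.26 mg of gold in the aliquot against 0.8 mg of drug. A 1% loading is only about 2.6 µg, but that is roughly one molecule per square nanometre, around a monolayer. The surface is therefore extensively changed, with some 300-fold excess drug available. I think aggregation is likely.

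Would it matter? A cluster of only ten particles is already roughly 70–100 nm across, and larger ones settle onto cells, changing both the delivered dose and the uptake route.

So I could conclude that drug is associated with the gold, but not that I have a 30 nm carrier. I expect aggregates, probably with a purple or blue colour or sediment. I would add a steric coat, such as thiol-PEG or poly(vinyl alcohol), before the ethanol step and remeasure loading. I would then check the washed product by DLS and UV-visible spectroscopy, in water and culture medium, with TEM for core size, before assigning it to this arm.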